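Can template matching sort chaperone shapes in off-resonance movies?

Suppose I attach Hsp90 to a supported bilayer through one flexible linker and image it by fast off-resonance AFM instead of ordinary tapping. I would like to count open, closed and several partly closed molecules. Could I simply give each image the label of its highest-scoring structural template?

Put line-by-line motion into the simulated images you rely on. Off-resonance imaging still collects lines in sequence, so a tethered molecule contributes several poses to one picture. For a simulated membrane protein complex, that more than halves how often the best static template is exactly right.

Hsp90 may be affected differently, and the alternative takes over a month of computing. Start by matching a few hundred known-state simulations, both still and jittered like your data. Templates remain adequate if your distinctions survive, but expect the partly closed states to get mixed up.

In that case, cluster a molecular dynamics trajectory of closure into states. Render clean images with varied tips and poses, plus noisy partners with each line shifted, tilted and rotated. Make the jitter limits cover your distortion, since performance collapses far beyond them. Train one network to classify and denoise, minimizing cross-entropy plus 100 times the mean squared error. After checking held-out trajectories and real samples in two known states, count your populations from its labels.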